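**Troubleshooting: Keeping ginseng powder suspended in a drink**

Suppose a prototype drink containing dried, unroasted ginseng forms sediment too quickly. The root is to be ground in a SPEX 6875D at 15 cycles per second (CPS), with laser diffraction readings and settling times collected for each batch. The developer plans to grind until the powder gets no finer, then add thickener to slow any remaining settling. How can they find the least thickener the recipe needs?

Lower the milling rate to 10 CPS before adjusting the recipe. In this mill, ginseng ground at 15 CPS has about twice the mean diameter. Its size stalls after roughly four 3-minute cycles, and even three times as much grinding will not recover the loss. Small particles settle at a speed roughly proportional to diameter squared, so working with that powder would overstate the thickener needed.

1. Grind fresh loads at 10 CPS for four cycles of 3 to 4 minutes. Shorter cycles leave coarser powder, and longer ones add nothing. Keep to 10, because 8 or 12 gives powder at least half again as coarse. You can precool for 5 minutes and pause for 1 minute between cycles.
2. Measure every batch with the same diffraction procedure. Record the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the fraction of volume at diameter dᵢ. Expect about 15 µm. Record the 90th-percentile diameter as well, since some coarse particles will remain and these settle first.
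3. If the powder is much coarser than expected, or you change the load, vial, tissue or mill, compare rates. Give equal weighed loads from one batch four 3-minute cycles at 8, 10, 12 and 15 CPS, at least twice each in mixed order, and compare both diameters.
4. After such a comparison, move to the finest rate if it beats your current one by more than the spread between repeats. Otherwise, stay where you are. At the selected rate, use the shortest duration after which size stops decreasing.
5. With milling fixed, prepare drinks containing the same amount of powder and a range of thickener concentrations. Mix and store them identically, and measure the sediment after the required standing time.
6. Choose the lowest concentration that keeps sediment within your limit.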